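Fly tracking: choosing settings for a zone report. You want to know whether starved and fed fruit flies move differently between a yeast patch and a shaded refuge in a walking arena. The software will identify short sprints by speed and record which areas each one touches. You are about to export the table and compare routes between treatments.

What can go wrong: The table places the sprints, but may omit where flies started and finished. For rats darting during platform avoidance, large group differences in zone labels can cease to be detectable, and others can surface, once a second is included on either side. Whether fly sprints behave this way needs checking.

How to check: Export the full tracks too. Mark each sprint as yeast, refuge, both or neither from its own frames. Repeat with margins of 0.5, 1 and 2 s before and after. At every margin, compare the zone shares and the starved-versus-fed difference with the originals.

How to read it: A changed result shows sensitivity to the margin. It does not reveal the cause or make the widest margin correct. An unchanged result does not prove you captured routes, since a long walk may extend past all the margins. Verify any claimed refuge-to-yeast trip as one continuous movement on the track.

What to report: If the conclusions hold throughout, say so. Otherwise, give each affected conclusion at every margin, including zero.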